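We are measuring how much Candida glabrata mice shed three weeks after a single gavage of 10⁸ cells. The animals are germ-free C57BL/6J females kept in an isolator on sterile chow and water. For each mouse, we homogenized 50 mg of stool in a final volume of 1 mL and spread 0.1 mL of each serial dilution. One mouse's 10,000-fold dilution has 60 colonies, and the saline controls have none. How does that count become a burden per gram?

With resident bacteria to preserve, you would pilot plain water and plate undiluted samples, because three-week carriage near 10³ CFU/g rests on one facility and mice elsewhere can clear the yeast. These mice are germ-free, so there are no competitors to preserve, and ordinary dilution counting applies.

Each colony represents one CFU in the plated volume. Sixty colonies from 0.1 mL means 600 CFU/mL. Undoing the dilution gives 6 × 10⁶ CFU in the 1 mL homogenate. Dividing by 0.05 g gives 1.2 × 10⁸ CFU/g. Repeat this for each mouse.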